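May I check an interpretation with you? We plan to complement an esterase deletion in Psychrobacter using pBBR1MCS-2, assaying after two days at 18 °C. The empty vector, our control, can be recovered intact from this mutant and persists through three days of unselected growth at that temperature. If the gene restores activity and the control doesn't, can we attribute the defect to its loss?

You are relying on a general-purpose plasmid in an unusual host, where delivered DNA sometimes can't be maintained. In some Psychrobacter strains, pBBR1MCS-2 gives no transconjugants, probably through failure to replicate, and adding a native replicon can fix that. Laboratories get different results, so it has to be checked strain by strain.

For your strain, that question is answered. The plasmid comes back intact from the actual recipient and outlasts the assay, so there is no reason to replace it.

Go ahead, assaying the wild type beside both plasmid-bearing strains. Restoration by the gene alone would support your conclusion that its loss caused the defect.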